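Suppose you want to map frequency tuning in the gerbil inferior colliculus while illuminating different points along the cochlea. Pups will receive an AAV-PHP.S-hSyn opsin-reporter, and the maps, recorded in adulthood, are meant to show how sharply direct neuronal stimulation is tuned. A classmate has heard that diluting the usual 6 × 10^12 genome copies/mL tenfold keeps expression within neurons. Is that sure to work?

**1. Is there really expression outside neurons at the usual dose?**

Yes. With at least one such construct, neonatal injection labels most inner hair cells in the injected gerbil ear. Light could therefore act on both cell types, and inspecting the ganglion alone would never reveal it.

**2. Will dilution remove that expression?**

It may, but nobody has established that excess dose is the cause. The capsid might enter hair cells at every dose that labels enough neurons. Dilution is the first thing to try, and its outcome has to be measured.

**3. What should decide whether mapping begins?**

Inject about three ears at 6 × 10^11 genome copies/mL and process them alongside an ear from an untreated gerbil. Stain each turn for reporter, parvalbumin and calretinin. Count all inner hair cells, calling them positive above the non-neural background mean plus two standard deviations. Begin mapping if the row is intact and negative and neuronal labelling remains useful. If hair cells stay labelled or too few neurons express the opsin, change the capsid or cassette.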